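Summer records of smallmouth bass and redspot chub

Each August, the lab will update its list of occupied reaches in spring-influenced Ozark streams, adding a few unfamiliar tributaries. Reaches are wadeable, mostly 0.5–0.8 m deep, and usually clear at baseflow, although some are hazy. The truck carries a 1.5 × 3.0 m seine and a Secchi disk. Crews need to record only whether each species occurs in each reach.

Start with snorkeling whenever visibility exceeds 1 m. In these streams it typically detects such fish two to three times as often as our seine, though in some regions the two are about equal for chub and young bass.

1. Read the Secchi disk horizontally, and don't switch to the net merely because of haze. Seining also detects less at murkier sites, and snorkeling may stay ahead down to about 1 m.
2. Survey 100–200 m between 0800 and 1800 hours, using one or two observers as width requires, so that effort is comparable.
3. Work upstream at about 2 m per minute through all wadeable habitat. Where a mask won't submerge, walk slowly and scan the bed, so that the shallows get searched.
4. In new tributaries, follow with the seine at some reaches, especially the murkiest, because evidence near the cutoff is thin.
5. Visit twice per season, which is one workable way to estimate misses with an occupancy model.
6. If visibility is 1 m or less, the reach is too shallow to snorkel, or fish are needed in hand, use capture.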